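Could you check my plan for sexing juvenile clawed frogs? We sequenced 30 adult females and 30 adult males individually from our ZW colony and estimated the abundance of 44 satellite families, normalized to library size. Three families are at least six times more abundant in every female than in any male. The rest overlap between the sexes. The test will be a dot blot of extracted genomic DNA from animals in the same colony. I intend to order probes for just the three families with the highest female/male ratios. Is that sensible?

Yes, order those three. Ranking by ratio falls short when you want to distinguish Z from W on chromosome spreads, because autosomal copies can mask a W block and equal amounts can occupy different arms. Your dot blot measures total genomic abundance, which is exactly what the ratio compares. A chance autosomal polymorphism is also no credible explanation for complete separation across so many animals. Blot equal amounts of DNA, include a loading control, set thresholds with adults of known sex, and use the probe that separates them most cleanly.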